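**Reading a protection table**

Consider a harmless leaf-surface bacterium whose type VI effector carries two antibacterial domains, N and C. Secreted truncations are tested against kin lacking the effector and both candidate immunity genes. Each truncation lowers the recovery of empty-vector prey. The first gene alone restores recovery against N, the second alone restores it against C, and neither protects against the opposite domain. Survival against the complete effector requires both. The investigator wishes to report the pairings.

A hasty assignment from kin competitions can mistake a resistant prey for an inactive domain. That error arises when a domain is delivered and functional but fails to harm the producer's species even without immunity. Its partner gene then has nothing to protect against and appears dispensable. In such cases, mapping is repeated in a susceptible foreign species, with the attacker's other antibacterial effectors removed so that they cannot obscure the result.

Here, however, each domain kills kin on its own. Neither activity is hidden, and the ordinary reading of the table is correct.

To complete the analysis, log-transform the prey counts. For each truncation, subtract the mean log count of empty-vector prey from that of prey carrying each candidate, and report the difference with its uncertainty across biological replicates. Assign the first gene to N and the second to C. The need for both genes against the complete effector supports these assignments. Self-competition has resolved both pairs, so the investigator can report them without building a second prey panel.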